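Finding few short strands after a magnetic bead cleanup, you might decide that your DNA sample never held many. But at about 40% isopropanol, most single strands under 40 nucleotides fail to bind and are poured away.

You could likewise dismiss one region of a membrane complex as barely labelled by its ligand. After partial digestion, a heavily labelled piece can stay atop a centrifuge gradient, possibly loosened by detergent, and be missed in the main peak. In each case, preparation decides what gets counted.

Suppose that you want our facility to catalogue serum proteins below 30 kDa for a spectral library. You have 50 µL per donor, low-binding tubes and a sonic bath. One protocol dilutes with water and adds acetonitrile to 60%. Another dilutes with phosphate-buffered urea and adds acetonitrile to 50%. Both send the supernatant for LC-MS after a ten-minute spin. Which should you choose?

Either catalogue will describe a single fraction, so anything sorted into the other will seem absent. Your pellet is the equivalent of the poured-off liquid or the unread gradient top, although the chemistry differs. For unknown reasons, added salt brings small proteins down at lower acetonitrile percentages, so the buffered protocol risks gaps in your library.

We recommend the first protocol. Water leaves a window at 60–65% where abundant proteins precipitate and small ones remain soluble, and phosphate closes it. Stopping at 50% leaves more albumin, which urea may also keep dissolved, and acetonitrile supplies partial unfolding anyway. Add 50 µL of water and 150 µL of acetonitrile, sonicate, and spin at 12,000 × g. The evidence covers few proteins, so first blot both fractions for several that you need.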